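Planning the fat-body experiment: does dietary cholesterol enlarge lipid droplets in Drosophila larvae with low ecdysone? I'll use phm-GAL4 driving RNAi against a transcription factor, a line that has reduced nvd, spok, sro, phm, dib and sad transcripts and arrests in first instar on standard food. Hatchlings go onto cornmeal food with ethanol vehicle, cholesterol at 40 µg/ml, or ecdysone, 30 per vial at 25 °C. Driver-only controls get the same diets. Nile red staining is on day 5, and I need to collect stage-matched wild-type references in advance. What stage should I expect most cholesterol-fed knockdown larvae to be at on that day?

My first instinct is to collect first instars, since cholesterol enters upstream of all six affected enzymes and cannot bypass any of them. But that treats the pathway as broken, and what I have is reduced transcripts. Some enzyme probably remains at every step. If the gland's sterol supply is below saturation, more substrate could push more hormone through, and arrest on standard food does not tell me how narrowly these larvae miss the level needed to moult.

Would 40 µg/ml change that supply? Cornmeal food provides mostly plant and yeast sterols, and flies cannot dealkylate those to cholesterol, so the supplement is a meaningful addition of the preferred precursor. Arrested larvae can also keep feeding for days. By day 5 they will have had about five times the normal length of the first instar to load the gland, so even a slow pathway has a fair chance of triggering one late moult.

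Could they then carry on like the controls, which should be wandering or pupariating? I doubt it. The driver stays on, any enzyme made before the RNAi took hold is turning over, and each further moult requires a fresh pulse in a larger body. A delayed first moult also leaves less time for the second. Some may reach third instar, but probably a minority. Food running short seems a negligible concern with only 30 small larvae per vial, and the ethanol is matched across diets and supplies no precursor.

I therefore expect most cholesterol-fed knockdown larvae to be second instars on day 5. I hold that with moderate confidence, with continued first-instar arrest the likeliest alternative. I'll make second instars my main wild-type reference and also collect firsts, which the vehicle group needs anyway. Before staining, I'll stage each larva by mouth hooks and anterior spiracles, because size misleads in delayed animals and larger droplets could otherwise reflect a rescued moult that I mistake for a direct dietary effect.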